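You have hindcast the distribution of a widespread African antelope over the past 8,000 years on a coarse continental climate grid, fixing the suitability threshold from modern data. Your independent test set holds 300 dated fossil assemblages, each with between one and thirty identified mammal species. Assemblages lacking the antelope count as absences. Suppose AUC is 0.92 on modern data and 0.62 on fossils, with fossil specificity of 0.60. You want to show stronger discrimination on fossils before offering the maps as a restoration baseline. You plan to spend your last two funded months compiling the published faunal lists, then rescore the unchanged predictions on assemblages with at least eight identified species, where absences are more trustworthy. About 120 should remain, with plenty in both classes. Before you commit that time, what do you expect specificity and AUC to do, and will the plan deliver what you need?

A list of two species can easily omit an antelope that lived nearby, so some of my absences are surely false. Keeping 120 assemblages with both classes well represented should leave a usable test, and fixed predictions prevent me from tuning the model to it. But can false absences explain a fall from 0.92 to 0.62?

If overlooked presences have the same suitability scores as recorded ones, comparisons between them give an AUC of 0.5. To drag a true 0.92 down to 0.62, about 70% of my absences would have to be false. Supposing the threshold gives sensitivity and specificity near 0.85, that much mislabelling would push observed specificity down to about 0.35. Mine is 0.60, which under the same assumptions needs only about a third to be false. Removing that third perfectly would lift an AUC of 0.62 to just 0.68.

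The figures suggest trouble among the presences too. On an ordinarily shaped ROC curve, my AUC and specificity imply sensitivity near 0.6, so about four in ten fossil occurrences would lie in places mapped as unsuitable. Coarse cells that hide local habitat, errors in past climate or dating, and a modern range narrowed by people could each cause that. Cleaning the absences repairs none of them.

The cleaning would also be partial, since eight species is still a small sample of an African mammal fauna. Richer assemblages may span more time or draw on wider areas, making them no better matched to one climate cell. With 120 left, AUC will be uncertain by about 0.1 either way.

Even the small gain I calculated assumes that the true absences I keep resemble those I discard. Would they? Short lists may come disproportionately from harsh places with few mammals, which the model readily calls unsuitable. Long lists may come from productive country that it calls suitable whether or not this antelope was found. The filter would then strip out my easiest correct absences. If I kept 20 of every 60 correct absences and 20 of every 40 incorrect ones, specificity would drop to 0.50. AUC could follow, because the remaining presences and absences would share similar climates.

I therefore expect no improvement, and both scores may well fall. I cannot work out how far, and if list length is unrelated to suitability a small gain remains possible. Neither outcome gives me the strong discrimination I wanted.

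I would not commit the two months for that purpose. I would take a few days to compare list lengths in a sample of absences on each side of the threshold, then examine the occurrences the model misses, describing the maps meanwhile as only weakly supported by fossils.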